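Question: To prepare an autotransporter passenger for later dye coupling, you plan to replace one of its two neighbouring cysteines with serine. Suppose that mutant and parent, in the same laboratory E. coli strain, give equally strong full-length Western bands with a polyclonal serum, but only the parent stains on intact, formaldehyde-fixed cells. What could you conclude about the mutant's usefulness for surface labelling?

Model answer: Poor expression is excluded by the equal bands. However, location is being inferred from antibody binding to two proteins that may fold differently, and a site tucked out of reach gives no signal wherever it sits. In animal cells, a precursor-specific antibody can miss vesicles that seem to hold precursor, possibly because folding or a partner conceals its site. Here such concealment would mimic failed export, and a usable construct would be discarded.

A single substitution can eliminate polyclonal staining of an exported, working passenger, apparently through a conformational change that denaturing blots cannot see. I could conclude only "not detected by this antibody". I would digest intact, unfixed cells with 20 µg/mL proteinase K at 37°C and blot them beside untreated cells. Loss of passenger, with a protease-sensitive periplasmic protein spared, would show export.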